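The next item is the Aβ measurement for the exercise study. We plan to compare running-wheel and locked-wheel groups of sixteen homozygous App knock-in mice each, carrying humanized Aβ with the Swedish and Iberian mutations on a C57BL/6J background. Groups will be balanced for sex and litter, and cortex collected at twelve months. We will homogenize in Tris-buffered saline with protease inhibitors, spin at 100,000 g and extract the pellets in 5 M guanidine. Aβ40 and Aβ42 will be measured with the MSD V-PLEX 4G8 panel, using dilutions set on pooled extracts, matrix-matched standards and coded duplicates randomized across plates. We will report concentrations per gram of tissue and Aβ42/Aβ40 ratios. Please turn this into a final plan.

Our first concern is whether antibodies made for ordinary Aβ will recognize the peptide these mice produce. 4G8 binds residues 17 to 24, so an Arctic substitution at residue 22 would worry us, but this line doesn't carry it. The Swedish mutation lies just before the peptide and the Iberian just beyond residue 42. Both alter processing while leaving Aβ40 and Aβ42 identical to the human calibrators. 4G8 also binds mouse Aβ, but our homozygotes make none. It can pick up N-terminally shortened forms, which broadens what we measure without undermining the comparison.

Could we be sampling too early, or leaving the peptide behind? By twelve months we expect cortical deposits that are still accumulating, so exercise has room to act, and 5 M guanidine should recover most of the deposited material.

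We are less sure about Aβ40, because the Iberian mutation favors Aβ42 so strongly. Diluting enough to tame the guanidine and bring Aβ42 into range could leave Aβ40 near the assay floor and make the ratio noisy. Still, setting dilutions on pooled extracts will reveal that before we commit individual samples, and matched standards account for residual guanidine. Plate drift, sex and litter are unlikely to mimic an exercise effect, given the randomization and balancing.

We will proceed as designed, collecting cortex at twelve months from sixteen running-wheel and sixteen locked-wheel mice, balanced for sex and litter. We will homogenize weighed tissue in Tris-buffered saline with protease inhibitors, spin at 100,000 g, keep the supernatants and extract the pellets in 5 M guanidine. Both fractions will go onto the V-PLEX 4G8 panel at the dilutions established on pools, with matrix-matched standards and coded duplicates randomized across plates. For each fraction, we will report Aβ40 and Aβ42 per gram of tissue and the Aβ42/Aβ40 ratio.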